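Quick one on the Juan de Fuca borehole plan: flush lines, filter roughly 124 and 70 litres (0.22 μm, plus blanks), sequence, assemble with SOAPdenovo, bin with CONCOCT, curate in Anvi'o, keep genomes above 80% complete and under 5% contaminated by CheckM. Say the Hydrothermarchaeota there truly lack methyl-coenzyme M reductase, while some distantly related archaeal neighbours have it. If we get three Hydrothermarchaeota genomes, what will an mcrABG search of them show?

CONCOCT groups contigs by sequence composition and coverage across samples, so a genome gains a foreign gene mainly when the contig carrying it resembles that genome in both respects. Could a neighbour's mcr operon slip in that way? Two samples give limited coverage information, and CheckM could overlook a stray contig that lacks its marker genes. However, distantly related archaea usually have distinct tetranucleotide signatures, and this particular contig would have to match your bin, lose its association with its own genome and survive curation in Anvi'o. That is unlikely for one bin, and much less likely for all three.

So the search should show **no mcrA, mcrB or mcrG in any of the three Hydrothermarchaeota genomes**. Hits in the wider assembly should fall in the neighbours' bins or on unbinned contigs, giving you a useful positive control for the search. At over 80% completeness, the chance of missing a real operon in all three would be roughly 1% or less if the gaps are independent, so you could reasonably report its absence.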